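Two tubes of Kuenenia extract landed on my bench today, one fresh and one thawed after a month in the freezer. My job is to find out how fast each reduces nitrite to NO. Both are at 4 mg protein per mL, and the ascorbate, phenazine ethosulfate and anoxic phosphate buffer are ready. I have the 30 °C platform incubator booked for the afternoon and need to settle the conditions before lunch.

I'll leave the platform switched off. My instinct is to swirl away inhibitory NO, but shaking has been found to cost activity in this assay, so I could underestimate both extracts. Generous headspace does help, and diffusion should be enough with 0.3 mL in a sealed 20 mL vial. I'll dilute to 20 µg/mL and sample for four hours in the dark, expecting around a tenth of my 0.5 mM nitrite to disappear hourly. The shaking evidence is sparse, but I'd change my plan only if parallel shaken vials beat still ones after subtracting their respective blanks.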